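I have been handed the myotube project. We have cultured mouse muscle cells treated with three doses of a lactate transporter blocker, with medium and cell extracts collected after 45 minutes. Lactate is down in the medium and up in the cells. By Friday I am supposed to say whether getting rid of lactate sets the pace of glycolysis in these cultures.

I can't tell yet. Retained lactate pushes harder through the remaining transporters, so output may recover. Pancreatic cancer lines compensate this way, but findings vary: breast cancer and osteosarcoma output can stay down, and lactate itself slows mouse T cells. Myotubes need their own check.

I'll follow output for about 16 hours and measure permeability at each dose from the intracellular pH rise when loaded lactate is withdrawn. I'll also track resting intracellular pH, because slight acidification slows glycolysis directly. If sustained flux falls in proportion to permeability at constant pH, I can argue that export is limiting.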